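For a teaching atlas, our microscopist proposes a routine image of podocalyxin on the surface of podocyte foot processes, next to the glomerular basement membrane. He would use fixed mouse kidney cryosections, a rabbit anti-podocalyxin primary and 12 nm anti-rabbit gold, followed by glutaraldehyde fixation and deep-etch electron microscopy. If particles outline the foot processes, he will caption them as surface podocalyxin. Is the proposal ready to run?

Following a primary directly with a gold secondary is standard, but it can make a readily detectable protein look scarce. In mouse kidney cryosections, a rabbit antibody to agrin's C-terminal end gives very little 12 nm gold in the glomerular basement membrane, while fluorescence shows agrin easily. That labeling needs an unconjugated goat anti-rabbit antibody as a bridge, followed by anti-goat gold.

This proposal shares the tissue and the particle size, but its target is podocalyxin. That protein is exposed on the cell surface, outside the dense matrix, and it labels well with unbridged gold in mouse kidney cryosections. This holds whatever the explanation for agrin's poor labeling turns out to be. A bridge would cost him another incubation and, judging from antibody size, put up to roughly 10–15 nm more between target and particle.

He should run the proposal as written, with the rabbit primary followed by anti-rabbit gold, and caption the particles outlining the foot processes as podocalyxin.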